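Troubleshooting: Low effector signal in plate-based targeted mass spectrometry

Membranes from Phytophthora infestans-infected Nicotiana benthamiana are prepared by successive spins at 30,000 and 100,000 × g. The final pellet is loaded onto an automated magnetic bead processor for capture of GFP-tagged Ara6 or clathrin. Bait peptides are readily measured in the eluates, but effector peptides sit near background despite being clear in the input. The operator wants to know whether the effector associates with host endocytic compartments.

**Likely cause.** The plate received the less productive fraction. Whatever the detector, effectors co-purify with these baits predominantly from the 30,000 × g pellet. Plant vesicles lose their coats gradually, so the relevant carriers are probably larger than textbook coated vesicles. Effector in the final pellet may sit in other membranes, including pathogen vesicles, and wash away. Good input and bait signals therefore do not validate the fraction.

**Remedy.** Before adjusting the instrument, repeat the preparation.

1. Make a fresh extract without detergent and remove debris.
2. Save the 30,000 × g pellet for the main wells, and put the subsequent 100,000 × g pellet in comparison wells.
3. Keep resuspension, binding and wash buffers free of detergent.
4. For equal starting tissue, compare effector peak area and the effector-to-bait peak area ratio in the eluates.
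5. Verify that an extracellular control protein and unrelated organelle markers are removed.

**Caution.** This pattern rests on sparse evidence, so let your paired wells settle the choice for each new effector. Recovery alone does not place it inside vesicles.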